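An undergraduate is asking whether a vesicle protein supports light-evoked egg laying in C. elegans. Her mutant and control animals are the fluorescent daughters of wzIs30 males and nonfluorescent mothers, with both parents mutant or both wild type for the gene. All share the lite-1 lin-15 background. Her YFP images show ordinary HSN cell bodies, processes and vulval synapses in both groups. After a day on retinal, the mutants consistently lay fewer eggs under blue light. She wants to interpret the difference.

**What would most people do first?**

They would compare mutant and control egg counts directly, which is appropriate here.

**When could that comparison mislead?**

It could mislead in wzIs30 homozygotes, some of which develop abnormal HSNs, perhaps more often in a mutant background. Her animals inherited the transgene only from their fathers, so they are heterozygous, and their neurons look normal.

**How should she proceed?**

She needs no further crosses to address transgene damage. She should report the difference with its uncertainty, as evidence that the mutation impairs evoked laying.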